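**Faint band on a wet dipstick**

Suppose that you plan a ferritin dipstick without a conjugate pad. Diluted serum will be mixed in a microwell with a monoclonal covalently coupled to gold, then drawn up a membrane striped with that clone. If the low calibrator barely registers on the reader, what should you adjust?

Test less conjugate as well as more. Single-clone lumpy skin disease virus strips with passively coated gold lose signal as gold or antibody loading increases. Outcomes differ across labs, and the effect is unsettled for covalent conjugates, so begin by checking yours. Couple at half to twice your usual loading, and run each at optical densities of roughly 0.5–8, keeping well volumes fixed. Include zero and low calibrators. Switch to a distinct-epitope pair, also titrated, if its blanks are clean. Otherwise, adopt the strongest setting that leaves the zero blank.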